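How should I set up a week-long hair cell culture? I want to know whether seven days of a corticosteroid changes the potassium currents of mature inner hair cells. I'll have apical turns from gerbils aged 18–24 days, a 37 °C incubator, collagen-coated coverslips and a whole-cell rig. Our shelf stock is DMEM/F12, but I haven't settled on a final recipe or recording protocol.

Best answer: People will warn you that adult mouse explants survive badly, but you have young gerbil apex, whose inner hair cells stay recordable for eight days or more.

Think instead about whether your baseline will hold still. You are asking cells to remain adult through a long absence from the body, and differentiation isn't always permanent. Where it depends on a continuing physiological drive, taking away the drive lets juvenile features return.

The drive here is depolarisation through resting transducer channels. Your shelf medium has about 1.1 mM calcium, which shuts most of them. You would be testing the steroid on regressing cells, and could miss any suppression of an adult current altogether.

Specifically, the fast BK current, normally nanoamperes, disappears by around day 5. The immature inward rectifier I_K1 reappears, reaching roughly 100 pA by day 8. The evidence is limited, so don't rely on exact timings.

Use 100–150 µl of DMEM/F12 with 10 mM HEPES, 2% or 7% serum and ampicillin. Bring free calcium down to about 40 µM with roughly 2.2 mM HEDTA, checking the result in your complete medium. This resembles endolymph, opens more transducer channels and saves more BK. Include acute tissue and seven-day vehicle controls. Read BK near −25 mV, 0.7–1 ms after stepping from −84 mV, and look for I_K1 with hyperpolarising steps from −64 mV.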